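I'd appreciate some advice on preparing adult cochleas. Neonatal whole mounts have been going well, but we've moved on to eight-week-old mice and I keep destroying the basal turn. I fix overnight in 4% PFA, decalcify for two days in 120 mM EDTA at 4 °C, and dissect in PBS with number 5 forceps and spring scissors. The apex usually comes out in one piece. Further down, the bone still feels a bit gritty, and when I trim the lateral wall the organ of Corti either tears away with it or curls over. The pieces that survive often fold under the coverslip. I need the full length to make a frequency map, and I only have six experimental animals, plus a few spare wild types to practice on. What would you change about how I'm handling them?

Decalcify further, because grittiness means mineral remains. Open the round and oval windows, nick the apex, and rock in 120 mM EDTA at room temperature for about three days, changing it daily, until the base feels rubbery. Shortening fixation to two hours at room temperature also helps many antibodies.

Separate the turns first, then cut the base into two or three short arcs, which lie flatter. Hold the modiolar side and cut the lateral wall away with fine scissors or a microblade, without pulling. Leave a thin rim until after staining, then trim it and remove the tectorial membrane.

Mount hair cells up in minimal medium, checking for folds before coverslipping. Keep every piece in order, even damaged ones, since the map needs total length. The Eaton-Peabody Measure Line plugin for ImageJ assigns frequencies. Get one complete wild type before starting your six.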